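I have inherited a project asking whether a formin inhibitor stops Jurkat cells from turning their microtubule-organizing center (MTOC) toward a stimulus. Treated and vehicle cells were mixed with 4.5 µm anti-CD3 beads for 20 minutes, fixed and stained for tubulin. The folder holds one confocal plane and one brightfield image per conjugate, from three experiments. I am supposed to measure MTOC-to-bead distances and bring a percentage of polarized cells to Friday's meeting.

First I need to know where those beads are. Jurkat cells can engulf them efficiently, and a swallowed bead can sit beside the MTOC with no surface synapse. An inhibitor that only reduced uptake could therefore appear to block polarization. Single planes may hide this, and all three experiments would share the bias.

So I will ask the question on flat glass. I will coat chambers with anti-mouse IgG (25 µg/ml, one hour, 37°C), load cells with mouse anti-CD3 (1 µg/ml, 20 minutes, on ice), and plate them for 15 minutes at 37°C. After warm 4% paraformaldehyde, I will stain with phalloidin and rabbit anti-tubulin. I need 0.2 µm stacks of random fields, scoring every cell and reaching at least 70 per condition. Only an MTOC centered and at the glass in both xz and yz counts.

Friday's figure can only be labeled proximity, with engulfment as a possible explanation. I have no established uptake frequency to go on, so I will measure ours in actin-stained stacks. If we move to primary cells, I will check them too, score only external beads, and use glass if uptake is common.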